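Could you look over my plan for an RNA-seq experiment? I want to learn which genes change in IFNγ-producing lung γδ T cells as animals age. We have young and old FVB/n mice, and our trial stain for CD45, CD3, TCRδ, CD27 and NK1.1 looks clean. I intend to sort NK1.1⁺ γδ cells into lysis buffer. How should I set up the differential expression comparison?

Change the sort before making libraries. NK1.1 favors IFNγ-biased γδ cells in C57BL/6J, but in FVB/n it favors CD27⁻, IL-17-biased cells, especially lung Vγ6⁺ cells. Your gene list would probably describe aging in the wrong subset.

Collect live CD45⁺ CD3⁺ TCRδ⁺ CD27⁺ singlets, whatever their NK1.1 signal, placing the CD27 boundary with a fluorescence-minus-one control. CD27 only enriches, and evidence for the strain difference is limited, so first stain stimulated aliquots from both ages for IFNγ and IL-17A. Then compare ages, treating independent pools of lungs as your replicates.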